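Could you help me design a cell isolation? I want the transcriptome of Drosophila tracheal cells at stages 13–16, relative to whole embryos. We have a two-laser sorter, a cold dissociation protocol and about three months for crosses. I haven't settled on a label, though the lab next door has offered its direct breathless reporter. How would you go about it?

I'd start with the label, since the machine will judge identity by brightness alone. A marker earns its name where people have looked, and may be expressed in plenty of cells they ignored. At zebrafish tail wounds, a standard macrophage reporter also lights up some neutrophils, so a drug affecting only neutrophils can seem to act on macrophages.

With your neighbours' line, genes from every other glowing tissue would likewise be attributed to trachea, while real tracheal genes would be diluted.

Keep breathless for microscopy. In a sort it also brings in midline, amnioserosa, lateral ectoderm and endoderm, and trachealess only roughly doubles. A midline control can't make that profile tracheal.

Spend your three months combining two colours whose patterns should intersect only in trachea. Verify that in whole embryos at high gain, at all four stages. Then collect double-positive cells at several gate settings and compare them with whole embryos by qPCR, including markers for every tissue either colour labels. Tighten the gates if mesodermal twist persists, and replace the pair if another tissue enriches as strongly as trachea.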